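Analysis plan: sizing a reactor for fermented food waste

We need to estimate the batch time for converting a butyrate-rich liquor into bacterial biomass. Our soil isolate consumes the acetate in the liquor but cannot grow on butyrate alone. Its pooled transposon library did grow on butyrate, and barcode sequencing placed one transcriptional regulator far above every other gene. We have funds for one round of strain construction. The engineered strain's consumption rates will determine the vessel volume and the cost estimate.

The reactor estimate depends on building a strain that grows well, and the leading score does not establish that. Fitness is roughly log2(final abundance/initial abundance), centered on the typical gene. Against a background that cannot divide, even a feeble grower scores enormously. A second repressor may still restrict the pathway, and mutants with one insertion each cannot show the benefit of removing both. We will therefore proceed as follows.

1. We will assay the library on butyrate, a routine control carbon source, and acids of nearby chain lengths, including some that the parent uses well and some that it uses poorly.

2. Every regulator with butyrate fitness above 1 and a t-score above 4 will remain a candidate. Those scoring strongly on related acids, but not on the control, will take priority.

3. We will examine adjacent operons and the targets of homologs. An enriched regulator beside depleted catabolic genes probably represses them. We want a pair controlling complementary steps, such as activation and oxidation.

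4. We will assign pathway enzymes using acids that support the parent, since a takeover of the butyrate pool can mute other scores.

5. Our construction round will include in-frame deletions of the leader, its best-supported partner, and both together. This is the essential commitment. The double goes ahead even if neither single grows, while unsupported hits wait.

6. Replicated curves for these strains and the parent will give lag, rate, and final density on each acid as sole carbon source, exposing any trade-offs.

7. We will measure the depletion of each acid in the liquor, keeping the sole-carbon tests because one component may induce the enzymes for another.

Batch time will come from the chosen strain's depletion curves. Evidence for this pairing strategy is limited to one repressor pair in one organism, and it requires an existing native pathway, so the budget will assume no benefit until we measure it. A single deletion that matches the double will be preferred.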